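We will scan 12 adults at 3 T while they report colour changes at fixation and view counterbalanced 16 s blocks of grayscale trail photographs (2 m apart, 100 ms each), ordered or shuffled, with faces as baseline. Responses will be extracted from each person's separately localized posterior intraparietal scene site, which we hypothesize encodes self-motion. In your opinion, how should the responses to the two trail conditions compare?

Photographs taken at successive positions along a trail and shown at ten per second produce apparent forward travel. Objects expand and move outward from the direction of heading, with near ones shifting more than distant ones. Shuffling preserves the individual pictures, including their luminance, contrast and scene content, but destroys that progression. The contrast between the two conditions therefore tests sensitivity to coherent movement through a scene. Blocks of 16 s give the BOLD response ample time to develop, and separate localization keeps voxel selection from favouring either condition. The face baseline cancels when the two are compared.

One might wonder whether the ordered blocks simply attract more attention and so raise visual responses generally. For that to explain the result, participants would have to attend substantially more to the ordered pictures while doing the same colour task at fixation in both conditions. That task gives them no reason to attend to either sequence and limits such differences. Nor is the shuffled stream a weak stimulus. Its abrupt changes are highly salient, and its less similar successive frames cause less adaptation, so general visual drive should be equal or greater in the shuffled blocks. A broad boost from attention is therefore an unlikely source of an ordered advantage, and I would not change the design for it.

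If the site encodes self-motion as you propose, I expect it to respond more strongly to ordered than to shuffled trails. Both should probably exceed the face baseline, since both contain scenes, with the ordered condition adding a response to coherent travel. The size of that increment cannot be predicted from the design, but a paired comparison across the 12 participants is the appropriate test. A reliable ordered advantage would support your hypothesis that this site is sensitive to visual self-motion.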